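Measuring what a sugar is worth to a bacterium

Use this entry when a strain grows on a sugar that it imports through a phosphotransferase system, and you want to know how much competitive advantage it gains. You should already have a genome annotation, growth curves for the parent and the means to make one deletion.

1. Remove the first pathway-specific enzyme after uptake that nothing else in the genome is likely to replace. Deleting the transporter can leave the pathway supplied by other importers, making a useful sugar look worthless.
2. Give washed cells the sugar as their only carbon for three days, with parent and carbon-free controls. Annotation cannot prove a block, and residual growth may start late.
3. Measure sensitivity separately, because blocked cells may accumulate sugar phosphate. For each strain in broth, calculate R = growth-curve area with sugar / area without. Allowing for replicate noise, a mutant R above one suggests feeding, and one below one indicates inhibition.
4. Titrate an inhibitory sugar toward a level that helps the parent and spares the mutant, so that the advantage is not overstated.
5. Verify glucose growth and complementation to exclude unrelated defects.
6. Compete the pair with and without sugar in medium that supports both. The final mutant-to-parent ratio over the starting ratio should be near one without sugar. Report any persistent sensitivity as part of the effect.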